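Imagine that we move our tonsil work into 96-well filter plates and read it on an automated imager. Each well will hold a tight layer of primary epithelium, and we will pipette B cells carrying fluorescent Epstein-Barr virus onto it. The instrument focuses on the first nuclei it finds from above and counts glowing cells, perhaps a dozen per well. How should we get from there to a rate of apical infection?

Start by changing what the instrument collects, because you need the height of every one of those cells. In this system, positives can perch on a monolayer that has correct junctions and blocks dextran. Photograph the uppermost nuclei and you score those cells as part of the sheet, just as a cytometer would.

So take confocal stacks, from the filter to beyond the last cell, with nuclei, ZO-1 and CD45 labeled. CD45 lets you drop leftover B cells. Switch off the reporter display while you mark the monolayer, then switch it on and slice through each positive in XZ and YZ. Does it share its neighbors' junctional belt? It is integrated. Is it above the belt, with monolayer underneath? It is overlying. Divide integrated positives by all integrated cells, and give overlying and doubtful cells their own columns.

Are the overlying ones artifacts? They may have been there beforehand, but remember that airway cultures expel cells infected with rhinovirus or measles virus. To see whether anything similar happens here, reserve wells for unexposed controls and early fixation, and inspect the apical washes. Let those decide whether the overlying column counts as entry.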